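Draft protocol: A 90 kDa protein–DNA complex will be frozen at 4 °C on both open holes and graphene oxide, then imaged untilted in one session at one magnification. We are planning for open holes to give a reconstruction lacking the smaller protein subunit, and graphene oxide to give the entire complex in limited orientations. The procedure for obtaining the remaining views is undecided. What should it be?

Comments: Mismatched pixel sizes often complicate combining grids, but the shared session and magnification remove that difficulty.

More important is that one reconstruction will stand for a possibly mixed population. Numerous members dominate alignment and averaging, leaving scarce ones unrepresented. Here, complexes lacking the subunit could mask complete ones, making the open-hole data seem useless when they contain the wanted angles. The precedent is a single small protein, so treat this as a possibility to test:

1. Identify the small subunit in the graphene oxide averages.
2. Retrieve all open-hole particles, including rejected ones, and remove the major classes lacking it.
3. Reclassify in 2D with more classes until no fresh complete views appear. Select detailed, subunit-bearing classes here, rather than depending on 3D classification.
4. If their angles complement the graphene oxide set, merge and refine, confirming that the subunit stays clear.
5. Otherwise, trial a 30–35° tilt. Because it costs signal, continue only if new views improve the map.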